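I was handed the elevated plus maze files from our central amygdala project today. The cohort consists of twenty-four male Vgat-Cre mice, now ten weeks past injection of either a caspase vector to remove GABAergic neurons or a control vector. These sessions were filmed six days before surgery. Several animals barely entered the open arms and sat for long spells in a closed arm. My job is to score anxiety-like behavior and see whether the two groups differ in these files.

Sitting still would be hard to interpret in mice that had lacked these neurons for a month or two. The loss can produce epilepsy, and an unfamiliar maze might trigger a seizure, so I would want EEG alongside the video. But these recordings predate surgery. Every animal still had an intact amygdala, and a later ablation cannot explain its behavior. I can score them normally.

I will hide the group labels, verify the tracking and count an entry when all four paws cross into an arm. For each mouse, I will divide open-arm time by the total time in open and closed arms, then multiply by 100. I will calculate the equivalent percentage for entries and use closed-arm entries and distance to gauge activity.

The quiet animals stay in the dataset, since avoiding open arms is what this assay measures. Finally, I will plot individual values and estimate the group difference with a confidence interval. Any imbalance goes into my summary as a preexisting difference in baseline behavior.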